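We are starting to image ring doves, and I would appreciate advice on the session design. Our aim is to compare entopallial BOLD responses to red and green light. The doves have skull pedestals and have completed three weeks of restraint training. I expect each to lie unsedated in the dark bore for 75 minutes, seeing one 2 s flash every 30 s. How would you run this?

I would pair every flash with a drink, because otherwise your doves may sleep through both colors. Arrange approved overnight water restriction, ending after the scan. Offer the same 1 s sip with either color, without demanding a response. Pigeons get about 0.2 ml, so pilot a smaller amount for doves and watch for satiety.

Clamp the pedestal firmly and free the lower jaw. Motion should be negligible, but verify that in this species. Log drinking with a jaw sensor and stay within the entopallium, remembering that both responses include water's contribution.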